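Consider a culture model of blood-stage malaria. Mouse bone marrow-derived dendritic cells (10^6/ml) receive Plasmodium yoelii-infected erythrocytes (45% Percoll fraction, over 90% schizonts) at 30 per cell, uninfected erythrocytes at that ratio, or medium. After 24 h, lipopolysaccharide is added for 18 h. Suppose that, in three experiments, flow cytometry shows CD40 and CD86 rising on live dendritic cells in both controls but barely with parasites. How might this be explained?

Your controls show that the dendritic cells can respond to lipopolysaccharide and that adding erythrocytes does not itself stop them, so the difference lies with the infected preparation.

I did wonder whether purification exaggerates the effect by removing uninfected cells that might buffer it. To change the interpretation, those cells would have to neutralize most of the inhibitory activity. They have no evident means of doing so and compete poorly for uptake, so adding them back at the same parasite dose would probably change little. The high dose limits extrapolation to an infected mouse, but leaves your culture comparison intact. Cell death is another possibility, but you measured live cells, and it would take extensive selective loss to erase the rise in both markers.

The likeliest explanation is that 24 hours with infected erythrocytes makes dendritic cells refractory to lipopolysaccharide-induced maturation. Contact with or ingestion of schizonts, including their haemozoin, or exposure to released products could dampen TLR4 signalling and hence CD40 and CD86 induction. That could weaken T cell costimulation, although you have not measured this. Your data support the inhibition without identifying its mediator, and a transwell or conditioned-medium comparison would show whether contact is required.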